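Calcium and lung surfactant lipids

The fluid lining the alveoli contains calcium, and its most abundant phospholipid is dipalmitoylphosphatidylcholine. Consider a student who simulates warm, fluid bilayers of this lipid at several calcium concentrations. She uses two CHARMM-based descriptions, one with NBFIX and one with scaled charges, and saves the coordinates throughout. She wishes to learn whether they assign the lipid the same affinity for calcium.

Overlaying density profiles is customary, but it can hide a large affinity gap. NBFIX removes many direct contacts while hydrated ions remain at headgroup depth. Binding should therefore be defined by distance. Count ions within 0.325 nm of at least one phosphate or carbonyl oxygen, average over frames, and express the result per lipid. Compare models at equal bulk concentration, estimated as 55.5 M times the ion-to-water ratio in the most distant solvent. Membranes containing phosphatidylserine also require its carboxylate oxygens, and there NBFIX is not reliably the weaker binder.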